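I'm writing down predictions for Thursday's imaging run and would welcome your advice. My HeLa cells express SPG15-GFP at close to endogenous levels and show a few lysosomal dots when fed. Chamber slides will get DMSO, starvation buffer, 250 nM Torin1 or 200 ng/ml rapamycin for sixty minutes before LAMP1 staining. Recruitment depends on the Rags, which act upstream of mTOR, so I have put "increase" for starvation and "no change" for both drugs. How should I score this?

Change both drug predictions to "decrease", and expect even the resting dots to fade. Pathway order misses where the kinase ends up. Starvation frees mTORC1 from lysosomes, whereas these inhibitors trap it there, possibly shutting SPG15 out. That explanation is still unproven.

Add an mTOR stain to confirm dispersal with starvation and persistent puncta with the drugs. Amplify GFP with an antibody so a loss is visible. Count dots per cell at one threshold, keeping zeros, and divide each mean by the matching DMSO mean. Starvation should exceed one, and both drugs should fall below it.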